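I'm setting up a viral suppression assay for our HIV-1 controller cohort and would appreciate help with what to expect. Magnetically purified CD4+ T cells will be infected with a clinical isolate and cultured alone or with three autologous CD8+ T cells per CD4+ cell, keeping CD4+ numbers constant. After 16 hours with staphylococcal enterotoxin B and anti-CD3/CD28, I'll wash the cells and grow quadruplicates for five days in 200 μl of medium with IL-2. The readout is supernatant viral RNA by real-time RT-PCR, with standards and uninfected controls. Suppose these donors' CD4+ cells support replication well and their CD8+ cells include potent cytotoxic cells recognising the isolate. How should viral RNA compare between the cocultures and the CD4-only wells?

In the CD4-only wells, activated cells should support successive rounds of infection, so viral RNA will accumulate over five days. In the cocultures, CD8+ cells that recognise the isolate can kill infected cells before they release much virus, and that advantage compounds with each round. Constant CD4+ input means that the difference cannot come from simply plating fewer targets.

One concern is that a threefold excess of any stimulated CD8+ cells might suppress output. They consume nutrients and IL-2, secrete chemokines that hinder CCR5-using virus, and can kill some class II-positive cells presenting enterotoxin B. To account for strong suppression alone, however, these effects would have to remove roughly 90–99% of virus production. Washing removes free stimulants and early secretions, added IL-2 eases competition, and activation alone does not generally give CD8+ cells the potency of controller effectors. A partial contribution is plausible, but recognition of infected cells is the likelier main cause with the donors described. Measuring that share would take HLA class I blockade or identically treated autologous cultures from HIV-negative donors, although the expected direction does not depend on it.

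Residual inoculum is another consideration, because RT-PCR detects leftover virions as well as new ones. It would conceal suppression only if it approached the amount produced in CD4-only wells, which is unlikely after washing and five days of good replication. It may set a floor under the coculture values, which a post-wash supernatant sample would help to define.

Viral RNA should therefore be markedly lower in the cocultures than in the matched CD4-only wells. A rough expectation is tenfold to a hundredfold or more, varying by donor, with the strongest suppressors approaching the residual background and uninfected controls remaining negative. Suppression is best expressed for each donor as log10 RNA in CD4-only wells minus log10 RNA in coculture.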